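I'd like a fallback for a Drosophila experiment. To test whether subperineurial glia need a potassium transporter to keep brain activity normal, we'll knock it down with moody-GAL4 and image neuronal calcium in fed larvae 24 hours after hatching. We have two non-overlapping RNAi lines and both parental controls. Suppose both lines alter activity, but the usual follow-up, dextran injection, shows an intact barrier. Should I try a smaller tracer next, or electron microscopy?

Most people would ask about off-target RNAi, but agreement between two non-overlapping lines would make that unlikely.

I'd look at why both follow-ups examine the same cells: one label has told you where the defect lies. A signature accepted as unique after a few comparisons may also belong to sources nobody examined, whose effects then get misassigned. Archaeologists face a similar inference when ancient faeces with a "human" lipid profile contain abundant dog DNA, possibly because dogs ate human food or waste. Trusting the lipids risks putting a dog's dinner into the human diet.

Your attribution rests on moody-GAL4, which both knockdowns share. In the brain at 24 hours, it is active in most subperineurial glia and also in almost half the neuropil glia, around 15 extra cells per hemisphere. Altered activity could originate in either group or both, so you might spend months searching a healthy barrier.

Your next experiment should establish which cells you are manipulating. Drive histone-RFP with your stock, matching age, food and temperature, and co-stain for Repo. Through whole hemispheres, identify each glial nucleus by location and morphology with the red channel hidden, then score the labelled fraction of each subtype. Labelling only makes neuropil glia candidates, so repeat the knockdown with them protected by GAL80, or with separate drivers verified in the same way. Pursue finer barrier assays if the activity change survives when neuropil glia are spared.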